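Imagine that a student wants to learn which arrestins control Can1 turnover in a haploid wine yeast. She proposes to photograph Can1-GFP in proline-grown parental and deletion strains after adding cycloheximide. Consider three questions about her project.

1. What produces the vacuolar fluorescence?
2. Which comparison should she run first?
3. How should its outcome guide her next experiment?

1. Arrestins help Rsp5 ubiquitylate Can1-GFP, which is then internalized and delivered to the vacuole.

2. She should compare parental and art1Δ bul1Δ bul2Δ cells on both ammonium and proline, with and without cycloheximide, omitting arginine, lysine and histidine. Proline alone could mislead her, because Σ1278b needs Bul1/2 on ammonium but, on limited evidence, neither Bul1/2 nor Art1 on proline.

3. Where the mutant responds, she should report these adaptors as dispensable there and test Rsp5 and other arrestins. Where only the parent responds, she should compare art1Δ with bul1Δ bul2Δ.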